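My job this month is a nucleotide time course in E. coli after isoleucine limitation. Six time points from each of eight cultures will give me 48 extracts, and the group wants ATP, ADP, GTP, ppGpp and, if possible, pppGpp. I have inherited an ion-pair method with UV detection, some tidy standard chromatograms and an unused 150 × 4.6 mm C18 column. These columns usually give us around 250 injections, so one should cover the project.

I should wash this column with EDTA every 20–25 injections, from the start. The ppGpp peak can split into sharp and flat components by injection 30–50, and integrating only the sharp one would lose an unknown amount. The likely cause is accumulated divalent metals binding phosphates, and solvents remove those poorly.

My procedure will be as follows.

1. I confirm that the column tolerates pH 8.
2. I rinse with 20 mL of 5% acetonitrile.
3. I flush with 20–30 mL of 50 mM EDTA, pH 8.0.
4. I promptly rinse with 30 mL of 5% acetonitrile, since strong organic solvent precipitates EDTA.
5. I do the usual organic wash and reload the ion-pair reagent until retention settles.

The evidence is limited, and the interval and volumes are only starting points. I will therefore log a ppGpp standard's area, width and symmetry now and every ten injections, however good ATP and GTP look. Deformation between washes means washing sooner. If EDTA fails, I will look for column damage.

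Even a clean column may miss basal ppGpp and pppGpp, so I must try extracts spiked at realistic levels. If those fail, both compounds move to strong anion exchange (5 µm, 150 × 4.6 mm), run isocratically in 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile, at 1.5 mL/min and 252 nm. Retention shortens with age there, so I will confirm peaks by spiking every 10–20 runs. Basal samples need about five OD600 units.

I will harvest by rapid filtration into cold acetic acid, because centrifuging depletes ATP. Spiking frozen samples before extraction gives recovery as (spiked area − unspiked area) / pure standard area. Each nucleotide gets divided by its own recovery, since I could lose about half the ppGpp.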